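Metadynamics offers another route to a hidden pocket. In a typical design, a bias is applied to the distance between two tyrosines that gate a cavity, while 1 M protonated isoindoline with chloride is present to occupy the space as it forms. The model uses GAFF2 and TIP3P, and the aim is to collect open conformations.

The probe is both aromatic and concentrated, so it can stack despite its charge. Biasing the gate will not release probes trapped in clusters. Look for persistent stacks and a strong ring-centre pair-distribution peak at 3.5–6 Å. If they occur, place an uncharged dummy at each aromatic centre, with dummy–dummy Lennard-Jones parameters Rmin = 12 Å and ε = 0.0001 kcal/mol, and zero its other pair terms. These settings are only lightly tested, so confirm that the peak disappears and the curve approaches one before applying the bias.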